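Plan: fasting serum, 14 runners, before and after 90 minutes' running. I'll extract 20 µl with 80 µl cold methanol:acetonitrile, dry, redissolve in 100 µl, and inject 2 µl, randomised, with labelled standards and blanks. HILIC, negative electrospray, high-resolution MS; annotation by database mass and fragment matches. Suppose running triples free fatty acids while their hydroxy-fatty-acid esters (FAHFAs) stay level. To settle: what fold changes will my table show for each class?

The difficulty is what will get labelled as a FAHFA. HILIC barely separates fatty acids by chain length, so they enter the source together, where they can form proton-bound dimers. Palmitate paired with oleic acid gives C34H65O4 at m/z 537.489, exactly the formula of deprotonated palmitic acid ester of hydroxystearic acid. High resolution cannot separate them, and the dimer yields fragments at 255 and 281, which the real ester also gives.

Serum free fatty acids total hundreds of micromolar, whereas FAHFAs are roughly nanomolar. Even 0.1% dimer formation could swamp the real signal, particularly after your fivefold dilution without enrichment. Blanks lack the abundant fatty acids, and labelled standards will not correct for an interfering ion.

Expect free fatty acids to rise about threefold, somewhat less if their response saturates without correction. The features annotated as FAHFAs will probably rise too, despite the true value being unchanged. Dimer formation depends on both partners, so the rise could approach ninefold, with saturation pulling it towards threefold.

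Check for exact coelution with fatty acids, a steeper-than-proportional fall on dilution, and the same features in a pure fatty acid mixture. To measure real FAHFAs, use solid-phase enrichment and reversed-phase separation with authentic standards, requiring the hydroxy-acid fragment, such as m/z 299.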